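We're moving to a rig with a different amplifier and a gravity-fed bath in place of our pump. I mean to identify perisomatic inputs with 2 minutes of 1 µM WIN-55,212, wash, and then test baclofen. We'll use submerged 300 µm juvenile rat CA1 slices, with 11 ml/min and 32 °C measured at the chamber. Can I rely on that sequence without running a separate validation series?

Yes. Your tissue, flow, temperature and pulse match the conditions in which this works, and the new hardware changes none of them. Expect sensitive IPSCs to fall by about 40% and come back after some 5 minutes of plain wash. Postponing WIN would only cost you early identification.

Take a 5-minute baseline, give the single pulse, and judge the dip from averaged sweeps, failures included, against equally long baseline periods. Wash without a CB1 blocker and reject any cell that doesn't recover. Start baclofen when that cell's amplitude has settled at baseline again.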